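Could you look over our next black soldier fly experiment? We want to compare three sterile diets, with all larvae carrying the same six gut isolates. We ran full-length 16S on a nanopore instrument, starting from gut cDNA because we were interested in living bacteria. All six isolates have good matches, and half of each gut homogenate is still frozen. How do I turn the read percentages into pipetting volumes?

First extract DNA from the remaining homogenates by bead beating and repeat the run. Longer reads help with identification, but cDNA still weights each cell by its rRNA content. A ribosome-rich species can look overwhelmingly dominant, or displace the true leader. Copy that into cell numbers, and otherwise helpful strains may leave fewer survivors than sterile rearing, compromising the whole diet comparison.

Divide each isolate's mean DNA abundance by the total for all six. Include more isolates if this lifts the top member far beyond its surveyed range. Bring separate cultures to equal viable density in nutrient-free buffer, then use volume = share × final volume. Base the dose on plate counts of normal feeding substrate.

The evidence for this default is thin and mixed, so pilot it on one diet. Compare survival and weight with germ-free and natural-community larvae, counting containers as replicates, and plate survivors' guts to check composition. Survival below the germ-free level means harm. In that event, try lowering the dominant strain first.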